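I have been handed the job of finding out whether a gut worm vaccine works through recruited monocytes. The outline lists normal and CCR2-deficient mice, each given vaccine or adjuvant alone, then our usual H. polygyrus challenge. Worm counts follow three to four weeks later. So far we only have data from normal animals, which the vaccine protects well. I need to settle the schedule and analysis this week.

First I must choose a comparison that works without the unvaccinated knockouts. They may die with gut bleeding when larvae emerge on days 7–9, even though vaccinated knockouts live and clear their worms. That would wreck an interaction test.

I will compare burdens between the two vaccinated groups, using normal adjuvant controls to confirm infection. Since the risk is poorly documented, I will challenge a few unvaccinated knockouts beforehand, with humane endpoints agreed. Any deaths mean adding matched sampling on days 5–6. My table will show survival, with lost groups marked unavailable.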